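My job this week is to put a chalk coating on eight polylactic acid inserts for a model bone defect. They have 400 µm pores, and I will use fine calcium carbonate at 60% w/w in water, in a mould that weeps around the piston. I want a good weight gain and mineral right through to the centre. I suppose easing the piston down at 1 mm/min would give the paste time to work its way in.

Easing it down would work against me. Experience at the bench is that 1–5 mm/min leaves little coating, although the load reaches its target as usual. Uptake keeps improving until around 100 mm/min, where ceramic accounts for about 6–8% of the finished weight.

The way to protect the inserts is to limit the force. I'll find the yield load on one spare, set my target beneath it, and check for overshoot on another. Then I'll take all eight straight to that target at 150 mm/min.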